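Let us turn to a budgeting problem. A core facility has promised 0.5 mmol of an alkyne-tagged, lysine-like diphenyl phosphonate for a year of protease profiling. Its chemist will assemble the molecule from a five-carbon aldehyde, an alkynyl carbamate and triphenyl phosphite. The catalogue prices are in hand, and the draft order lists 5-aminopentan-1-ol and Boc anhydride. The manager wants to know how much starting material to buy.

Change that order before you cost it. Singly Boc-protected aminopentanal cyclises, and double protection yields at most about 5% in this condensation. Buy 5-bromopentan-1-ol, convert it to 5-azidopentanal, and condense using copper(II) triflate in dichloromethane, expecting around 60–70%. Then free the amine with polymer-supported triphenylphosphine in wet THF. Now divide your target by all the fractional yields multiplied together. Assuming 0.6 for aldehyde preparation, 0.6 for condensation and 0.7 for reduction, you need about 2 mmol. Precedent is limited, so pilot each step. Keep these potentially explosive azides small-scale, shielded and undistilled.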